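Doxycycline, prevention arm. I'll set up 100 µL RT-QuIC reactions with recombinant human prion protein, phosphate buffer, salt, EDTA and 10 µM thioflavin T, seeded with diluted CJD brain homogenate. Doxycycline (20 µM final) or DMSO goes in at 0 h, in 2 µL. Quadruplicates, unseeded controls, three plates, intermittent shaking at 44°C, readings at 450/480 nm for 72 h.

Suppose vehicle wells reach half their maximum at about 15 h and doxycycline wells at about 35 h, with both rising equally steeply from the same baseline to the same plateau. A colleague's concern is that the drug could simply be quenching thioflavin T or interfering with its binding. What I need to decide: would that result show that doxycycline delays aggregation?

Yes. Reproduced across the three plates, with unseeded wells staying flat, that result would show that doxycycline delays seeded aggregation in this assay by about 20 h.

Dye interference is a reasonable thought for a yellow compound at twice the concentration of thioflavin T, but it predicts a different curve. Quenching, absorbing light or competing for binding sites would reduce the signal per fibril, giving a shallower rise and a lower plateau. Simply scaling a curve down also leaves the time to its own half-maximum unchanged. Here the baseline, steepness and plateau all match, so fibrils are being reported just as well with the drug present.

For interference to mimic this shift, it would have to hide fibrils almost completely for an extra 20 h and then vanish at just the rate needed to recreate the vehicle curve. Gradual drug breakdown would not plausibly do that.

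I'll report that 20 µM doxycycline lengthens the lag phase, moving the half-time from about 15 h to 35 h, with aggregation still going on to the same final signal.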